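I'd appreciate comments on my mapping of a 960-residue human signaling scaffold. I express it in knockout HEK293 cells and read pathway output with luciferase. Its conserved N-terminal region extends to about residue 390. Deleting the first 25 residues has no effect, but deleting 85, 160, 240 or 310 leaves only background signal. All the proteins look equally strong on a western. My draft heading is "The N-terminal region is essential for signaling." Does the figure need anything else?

Delete the whole region and test what remains, for example with constructs starting near residues 390, 400 and 410, adjusted to spare the next predicted domain. Even your largest deletion leaves about 80 residues of the region attached. Such a stub can misfold, send the scaffold to the wrong place or inhibit it, all with a normal western. Your four inactive constructs may share that problem, in which case a longer deletion could signal again.

Run the new constructs with the old series, and add the N-terminal region alone. Calculate 100 × (construct − empty vector) / (wild type − empty vector), then plot the deletions by endpoint. Check that weak output is distinguishable from background, and keep mislocalized constructs in the assay. Verify any rebound with independent clones.

If signaling returns, call the region dispensable in these cells and state how much output is lost. If all the complete deletions fail but accumulate and bind a known partner, your heading is much better supported. For now, write "Partial N-terminal deletions abolish signaling."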